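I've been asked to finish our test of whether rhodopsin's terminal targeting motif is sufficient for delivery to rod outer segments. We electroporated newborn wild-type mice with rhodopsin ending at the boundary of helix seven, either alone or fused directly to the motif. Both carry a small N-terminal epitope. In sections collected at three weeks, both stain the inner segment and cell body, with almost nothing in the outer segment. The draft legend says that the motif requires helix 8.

That cut also took away the lysine flanking helix seven. By the positive-inside rule it should help seat the helix, so its loss could hold the protein in the endoplasmic reticulum (ER) even if the motif works. Adding back the whole missing region would not tell me which part mattered.

The key new constructs are therefore lysine alone and lysine plus motif, both lacking helix 8, run alongside our existing pair. If only lysine plus motif gets out, helix 8 is dispensable for at least some exit. I expect partial rescue at best. Anchoring is only inferred from localization, so I'll also substitute a neutral residue to test charge against spacing.

I'll divide background-subtracted outer segment signal by whole-cell signal and average per mouse, including full-length, untargeted and ER-resident references. Roughly half of an untargeted membrane protein reaches the outer segment by default, so escape alone won't establish targeting. Then I'll repeat everything in rhodopsin knockout rods, where native protein cannot help. Meanwhile, the legend should call sufficiency unresolved and mention the missing lysine.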